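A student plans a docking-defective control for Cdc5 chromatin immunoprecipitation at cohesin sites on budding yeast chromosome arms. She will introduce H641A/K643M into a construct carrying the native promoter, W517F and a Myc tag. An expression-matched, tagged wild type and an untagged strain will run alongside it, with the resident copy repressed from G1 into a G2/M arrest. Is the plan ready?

Point mutations are serving as the baseline, which misleads if they leave enough function to generate signal. H641A/K643M alone does so. It removes the phosphate pincer but spares the peptide-binding cleft, and roughly 50–70% of the signal persists, making docking seem partly optional.

That error requires substantial residual docking, so read the whole genotype. The starting construct already has a substitution at the cleft's conserved tryptophan. The finished allele will be W517F/H641A/K643M, which retains almost no recruitment to these sites.

The plan can run as written. At each site, she should use ChIP/input values to calculate the retained fraction, (mutant − untagged)/(wild type − untagged).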